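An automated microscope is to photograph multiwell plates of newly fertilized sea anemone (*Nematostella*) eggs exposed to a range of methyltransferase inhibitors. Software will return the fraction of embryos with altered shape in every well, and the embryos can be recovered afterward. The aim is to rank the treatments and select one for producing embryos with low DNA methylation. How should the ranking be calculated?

A well's score counts embryos deformed by any route, whether or not methylation changed. Here, cytidine analogs score high while removing little, whereas 5 µM GSK-3484862 leaves shape normal while cutting methylation about sixfold. Ranking by shape therefore favors the wrong drugs.

It follows that you need a second measurement. Assay methylation in embryos recovered from replicate wells, covering GSK-3484862, zebularine and matched solvent. Calculate relative loss as 1 − treated/control, and plot it against harm. Select the greatest loss compatible with normal development, and size later experiments for that value.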